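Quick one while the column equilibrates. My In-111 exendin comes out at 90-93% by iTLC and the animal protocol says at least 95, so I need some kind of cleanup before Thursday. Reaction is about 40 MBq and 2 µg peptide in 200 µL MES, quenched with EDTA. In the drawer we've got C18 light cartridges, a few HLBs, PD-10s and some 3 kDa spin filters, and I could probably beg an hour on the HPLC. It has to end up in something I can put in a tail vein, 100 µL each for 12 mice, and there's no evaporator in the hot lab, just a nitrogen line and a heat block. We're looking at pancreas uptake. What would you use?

I'd use an HLB, ideally 10 or 30 mg. It retains exendin, lets In-EDTA through and elutes in little ethanol. C18 light is a reasonable backup, but the PD-10 dilutes too much and spin filters can swallow 2 µg of peptide. Plain glass can too, so label in a low-binding tube or silanized vial.

Condition the HLB with 1 mL ethanol and 2 mL water. Add Tween 80 to the reaction to about 0.1%, since exendin sticks to everything, then load slowly, wash with 2 to 3 mL water and blow dry. Elute with 100 µL portions of ethanol into low-binding tubes and pool the hottest.

Reduce to about 50 µL under gentle nitrogen at no more than 40 °C, without letting it dry. Make up to 1.5 mL with PBS containing 0.1 to 0.5% BSA. That covers 12 doses plus dead volume and standards, with under 5% ethanol. Repeat the iTLC, including a colloid check, and rehearse once before Thursday to measure recovery. Count the emptied reaction vial too, since iTLC won't show what stayed on the wall.

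Watch the peptide dose, because pancreatic uptake saturates and the cartridge won't remove unlabeled exendin. At 75% recovery, each mouse gets about 2 MBq and 0.1 µg, or roughly 20 pmol, which is as high as I'd go. For dissection and counting, you can dilute severalfold further. Only beg the HPLC time if purity stays below 95% or you need higher molar activity for SPECT.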